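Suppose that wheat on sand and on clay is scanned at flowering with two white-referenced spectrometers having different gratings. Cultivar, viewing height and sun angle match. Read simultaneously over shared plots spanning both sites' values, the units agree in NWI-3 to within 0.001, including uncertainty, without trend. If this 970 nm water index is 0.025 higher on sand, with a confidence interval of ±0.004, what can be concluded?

**Model answer.** Site and apparatus change together, and an interval built from replicates omits any bias that they all carry. Different gratings can offset NWI-3 even after white referencing, making an instrument difference look environmental.

For that explanation to work, these units would have to disagree appreciably when viewing the same canopy. They agree across the relevant range to within one twenty-fifth of the site difference, so they are effectively on one scale and need no correction.

The ordinary interpretation therefore holds. The difference comfortably exceeds its uncertainty, and because higher NWI-3 indicates less water, the readings support reporting that the wheat on sand holds less canopy water at flowering.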